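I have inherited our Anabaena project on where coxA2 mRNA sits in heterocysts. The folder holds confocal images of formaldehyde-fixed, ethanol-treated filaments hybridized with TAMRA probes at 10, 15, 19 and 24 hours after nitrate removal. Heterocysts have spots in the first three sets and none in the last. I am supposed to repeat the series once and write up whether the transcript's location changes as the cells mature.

Repeating this schedule would leave me stopping just where heterocysts are hardest to label. They can go blank around 24 hours and label again around 48, probably because the fresh envelope resists permeabilization and later loosens. So I'll keep the early samples and add 32, 40 and 48 hours. The timing rests on one strain and protocol, and nobody has pinned down when recovery starts.

Every sample gets the long 70% ethanol treatment: one hour at room temperature, 3–5 hours at 4°C, and another hour at room temperature.

If spots return, I'll be tempted to credit new proheterocysts. I should therefore stage cells with the probe channel hidden, calling them mature when reduced pigment comes with a thick envelope in brightfield. Then I'll count the labeled fraction per stage and time against matching unprobed cells.

Before writing that expression pauses, I need a ribosomal RNA probe to test access and RT-qPCR to check the transcript. I can compare locations using the late mature positives, noting that they may be an aging subset.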